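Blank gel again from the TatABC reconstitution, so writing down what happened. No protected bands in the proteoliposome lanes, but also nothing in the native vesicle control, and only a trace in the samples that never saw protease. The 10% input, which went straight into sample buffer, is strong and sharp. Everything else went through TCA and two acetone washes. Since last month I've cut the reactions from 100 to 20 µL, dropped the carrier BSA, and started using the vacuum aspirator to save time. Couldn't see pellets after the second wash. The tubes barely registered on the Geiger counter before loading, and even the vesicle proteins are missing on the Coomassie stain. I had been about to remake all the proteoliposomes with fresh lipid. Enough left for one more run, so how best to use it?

I'm almost certainly losing the TCA pellets, so I won't remake the proteoliposomes. Counts and vesicle proteins are disappearing even without protease, while the unprecipitated input is fine. A fifth of the material with no carrier gives a tiny pellet, which is probably going up the aspirator.

Before the last run, I'll test recovery on mock 20 µL reactions of labelled precursor and spare vesicles. I'll dilute to 100 µL, add 10 to 20 µg BSA, precipitate with 10% TCA for 30 minutes on ice and spin at top speed for 15 minutes, hinges outward. Then I'll wash once with cold acetone, respin and pipette off by hand, keeping every supernatant so I can trace lost counts. I want about 80% recovery against a directly loaded sample.

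For the real run, the safest option is to skip precipitation, since 20 µL fits in a well. I'll stop the protease with 5 mM PMSF for five minutes, add hot concentrated sample buffer and heat immediately. If a mock sample shows that lipid smears the lane, I'll use the tested TCA method, adding carrier after the PMSF.

I'll include energised, uncoupled, Triton and no-protease samples, plus native vesicles and the input. Fresh proteoliposomes are only worth considering if the native control works, recovery is good and their protected lanes are still blank.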